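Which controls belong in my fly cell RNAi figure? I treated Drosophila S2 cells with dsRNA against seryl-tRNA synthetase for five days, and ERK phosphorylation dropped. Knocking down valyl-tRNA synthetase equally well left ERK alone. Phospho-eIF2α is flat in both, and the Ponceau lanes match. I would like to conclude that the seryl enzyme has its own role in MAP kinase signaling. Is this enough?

Not yet, because you don't know how much protein either culture is making. Equally deep knockdowns can leave translation intact for one synthetase and eliminate most of it for another, with no eIF2α response. That marker reports just one inhibitory route, and your Ponceau lanes match because you loaded equal protein. This warning rests on limited human cell evidence, so check your fly cells directly.

On day five, label both knockdowns and a control dsRNA culture with [³⁵S]methionine/cysteine for two hours in their full growth medium. Prepare a blank by adding 100 µM cycloheximide half an hour earlier. Acid-precipitate, count and normalize to cell number. Subtract the blank from everything, then divide each knockdown by the control.

If the valyl knockdown spares translation, its normal ERK tells you nothing about specificity. If the seryl knockdown lowers translation, titrate cycloheximide to span that loss for five days, with fresh drug and medium daily. Confirm using lactimidomycin, and report phosphorylated and total ERK alongside their ratio.

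A matching ERK drop means slow translation could suffice. No drop argues against that, leaving either a separate function or selective loss of a regulator.

For now, your legend should say that protein synthesis was not measured.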